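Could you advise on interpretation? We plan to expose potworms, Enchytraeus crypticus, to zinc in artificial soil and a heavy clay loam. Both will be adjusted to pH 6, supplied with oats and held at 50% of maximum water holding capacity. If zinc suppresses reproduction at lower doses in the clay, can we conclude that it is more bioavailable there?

I would look first at the setting shared by such different substrates. A rule tuned on one material builds in its properties, making others appear more similar than they are. Microscopists meet this when a bleaching law from other dyes overpredicts fading of the stain DAPI, for unknown reasons.

Your 50% suits artificial soil, but clay retains water in much finer pores and will probably be effectively drier. Earthworms breed poorly under those conditions. I suspect that potworms would too, and added drought stress might pass for greater zinc availability.

Before concluding anything, match the soils by suction. Measure both retention curves, take the artificial soil's suction at about 55% of capacity, roughly −40 hPa, and wet the clay to that. It may need 65–80%. This target comes from earthworm testing, so include zinc-free clay at both moistures. If dryness matters, the wetter controls should breed better. Then compare dose responses at equal suction.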